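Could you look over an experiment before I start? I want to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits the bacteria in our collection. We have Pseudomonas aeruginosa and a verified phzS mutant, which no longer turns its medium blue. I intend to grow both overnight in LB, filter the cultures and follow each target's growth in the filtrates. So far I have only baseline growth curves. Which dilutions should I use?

Change the producer first. Although PhzS converts 5MPCA to pyocyanin, disrupting it can leave almost no 5MPCA in overnight supernatant. You could miss real activity or measure unrelated inhibitors. Results differ between labs, so check your own filtrates.

1. Use E. coli K-12 constitutively expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, on a low- to medium-copy plasmid. Omitting phzS is untested.
2. Grow it overnight in LB, shaking at 30 °C, beside empty-vector, precursor-only (phzA-G) and intact-pathway controls. Keep selection if your targets tolerate it, since yield otherwise falls, and match antibiotic carryover.
3. Spin at 7,000 × g for five minutes and filter at 0.22 µm.
4. Mix an aliquot 1:1 with methanol and confirm m/z 239.0815, within 10 ppm, by positive-mode LC-MS. Controls should lack it.
5. Add dithiothreitol to 5 mM in every filtrate just before use to increase activity. Titrate it and test it alone on new targets.
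6. Assay well-aerated twofold dilutions, starting undiluted, against equally diluted controls.

Attribute any inhibition to 5MPCA together with its red derivatives.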